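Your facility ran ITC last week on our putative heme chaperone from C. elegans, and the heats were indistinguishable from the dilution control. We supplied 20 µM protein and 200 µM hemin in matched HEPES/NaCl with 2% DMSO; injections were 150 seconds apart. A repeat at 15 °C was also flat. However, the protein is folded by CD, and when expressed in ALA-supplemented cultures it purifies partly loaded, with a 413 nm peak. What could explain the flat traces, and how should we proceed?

My best bet is that binding is too slow for the run, especially without reductant. Some heme carriers, notably in the TANGO2 family, can take hours to bind ferric hemin, spreading the heat into the baseline. Hemin at 200 µM also dimerizes and aggregates, releasing monomer slowly. Your 413 nm peak supports real binding, and two flat temperatures make zero enthalpy unlikely.

First, scan the protein we tested. Then mix 5 µM protein with equimolar fresh hemin, with and without 5 mM fresh DTT, which may speed binding by reducing the iron or cysteines. Keep samples dark and scan immediately, at 30 minutes and hourly for six hours. Subtract matched protein-only and hemin-only controls, since DTT itself alters heme.

1. If the 413 nm peak grows slowly or needs DTT, switch to an absorbance titration using separate, fully equilibrated samples under the better condition.
2. If the peak is already strong and barely grows, the available sites may be full. Measure occupancy by pyridine hemochrome and prepare apoprotein without ALA.
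3. If no peak forms, the protein may still need reduced cysteines or ferrous heme. Try TCEP pretreatment, then dithionite anaerobically. If neither works, loading may require folding or a partner, so compare heme content in wild type and candidate ligand mutants expressed with ALA.
4. If the peak appears immediately without DTT, suspect degraded or depleted hemin in the original syringe, or a small signal masked by dilution heat.

Another ITC run is worthwhile only if binding finishes within minutes. We would reverse the titration, injecting 100 to 150 µM protein into 10 µM fresh hemin at 300 to 600 second intervals. This limits aggregation. Keep DMSO matched and include a protein-into-buffer control.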